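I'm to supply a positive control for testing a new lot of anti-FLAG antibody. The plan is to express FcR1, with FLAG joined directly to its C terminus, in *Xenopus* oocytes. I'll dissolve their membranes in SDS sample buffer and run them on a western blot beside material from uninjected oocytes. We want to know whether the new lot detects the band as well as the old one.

FcR1 with an epitope right on its end makes me pause, because that design loses much or all of its photocurrent in oocytes. If I were measuring pumping, I'd compare it with untagged and Kir2.1-containing versions sharing a targeting leader. But this protein is going into SDS. The antibody only needs the epitope to be present, and it makes no difference whether the protein ever pumped or reached the cell surface. I'll use the direct FLAG fusion, load equal amounts for both antibody lots and compare the bands as usual.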